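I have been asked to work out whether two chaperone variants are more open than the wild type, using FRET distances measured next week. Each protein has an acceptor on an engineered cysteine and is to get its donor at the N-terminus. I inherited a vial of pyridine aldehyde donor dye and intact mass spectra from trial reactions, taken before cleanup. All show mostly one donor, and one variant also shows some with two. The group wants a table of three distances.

The natural first move is to scale up and convert transfer efficiencies into distances. But that assumes the donor sits at the terminus and stays there, and these spectra establish neither. A misplaced donor reports another distance, while released donor lowers apparent transfer in a cuvette and mimics opening. Both depend on the protein–reagent pair, so either could masquerade as a variant effect.

I will first give each protein a small panel comprising two 2-pyridinecarboxaldehydes and a triazolecarbaldehyde, at 100 equivalents over 50 µM protein in pH 7.5 phosphate, for 23 hours at 37 °C. I need masses before and after dialyzing for 24 hours at 4 °C.

If that second donor survives, I cannot trust the one-donor population either. Such adducts need not involve lysine and are poorly characterized, so I will search broadly when mapping digests by tandem mass spectrometry.

Then I will dialyze for a week at storage and measurement temperatures, tracking loss as 1 − (remaining labeled fraction / starting labeled fraction). I will calculate distances only once each protein has a reagent that keeps the actual donor at its terminus through measurement day.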